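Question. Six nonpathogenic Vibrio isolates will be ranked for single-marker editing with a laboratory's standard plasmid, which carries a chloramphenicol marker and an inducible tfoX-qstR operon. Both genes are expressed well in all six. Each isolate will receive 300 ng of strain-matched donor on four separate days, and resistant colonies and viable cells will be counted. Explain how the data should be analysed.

Model answer. Ranking abilities under one artificial condition can mislead if that condition omits a signal on which the response depends. A peptide that detaches sodium channels from their anchor, for example, appears inactive until the neurons are sensitized. In Vibrio, inducing tfoX alone can greatly underrate a weak transformer, probably because the second regulator, QstR, is scarce. That is why co-expression is worth testing ahead of nuclease deletion.

This error requires QstR to be left unsupplied, and here the plasmid provides it in every isolate. The ordinary analysis therefore stands. Divide resistant colonies by viable cells for each replicate, and compare log frequencies, treating day as a block. Report any zero as below the detection limit, one divided by the viable cells screened. Then rank the isolates, with confidence intervals.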